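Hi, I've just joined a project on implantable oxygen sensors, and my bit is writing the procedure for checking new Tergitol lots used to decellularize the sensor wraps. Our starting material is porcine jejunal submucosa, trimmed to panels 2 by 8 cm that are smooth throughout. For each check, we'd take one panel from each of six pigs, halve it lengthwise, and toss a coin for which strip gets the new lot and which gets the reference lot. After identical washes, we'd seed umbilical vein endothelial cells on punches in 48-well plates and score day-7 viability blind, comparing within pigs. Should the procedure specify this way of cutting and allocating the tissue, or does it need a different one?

What you'll record is a viability difference between two strips from the same pig, and you want to attribute it to the detergent lot. That depends on whether anything else could consistently travel with one lot. Pigs differ in matrix thickness, lipid content and how readily their tissue releases detergent, but each animal supplies both treatments, so those differences largely cancel.

Position within the gut is the next candidate. Halving lengthwise gives both strips the same eight centimetres of the panel, so any gradient in that direction is shared. They could still differ across the width, since vessels enter on the mesenteric side and Peyer's patches lie opposite. A strip containing lymphoid tissue might wash and seed quite differently from its partner. Your panels are smooth throughout, though, which argues against such patches, and the strips are immediate neighbours. The coin toss turns any subtler difference into scatter that favours neither lot on average.

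The cut also has to leave usable material. Each strip is about a centimetre wide, enough for several punches of a size that sits in a 48-well plate, and both have one freshly cut edge. Punches from a strip share their processing, so they aren't independent tests of the lot, but your comparison within pigs already makes this six paired differences.

Finally, viability could shift through handling or scoring while the detergent stayed the same. Identical washes and blind scoring address those routes. If the new lot leaves more toxic residue after the same washes, that is a real difference your check should pick up.

Specify the cutting and allocation as you've described: one panel from each of six pigs, halved lengthwise, with a coin toss assigning the lots and results compared within pigs. I'm confident this gives a fair comparison.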